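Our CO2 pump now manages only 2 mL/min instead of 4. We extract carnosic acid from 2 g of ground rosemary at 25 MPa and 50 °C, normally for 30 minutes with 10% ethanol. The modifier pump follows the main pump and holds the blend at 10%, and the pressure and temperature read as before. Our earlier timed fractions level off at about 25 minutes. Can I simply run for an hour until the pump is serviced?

Yes, an hour is the right starting point. Extra time can fail when the fluid becomes a weaker solvent, for example through a cut in modifier, because the yield may then flatten at a lower level. Evidence on that is mixed, and such a change needs its own timed curve.

Your ethanol fraction, pressure and temperature are unchanged, so the rosemary meets the same solvent and you can expect the same plateau. The usual matching of solvent per gram applies.

Calculate F = flow × time / plant mass. The old run supplied 4 × 30 / 2 = 60 mL of CO2 per gram. At the reduced flow, the time needed is 60 × 2 / 2 = 60 minutes. Keep the grind and packing as they were.

If diffusion out of the particles partly limits extraction, the longer contact may let you finish somewhat sooner. On the first run, collect the last ten minutes separately and compare the total with your normal yield. If the total agrees and that last fraction is small, carry on.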